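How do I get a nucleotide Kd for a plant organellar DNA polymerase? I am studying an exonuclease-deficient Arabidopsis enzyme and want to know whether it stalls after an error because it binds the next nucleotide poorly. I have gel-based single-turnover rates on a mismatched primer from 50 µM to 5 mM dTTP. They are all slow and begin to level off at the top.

Most people would fit a hyperbola and call its midpoint Kd. That can understate affinity severalfold even when release far outruns chemistry, possibly because a second nucleotide stimulates incorporation. This explanation comes from just one enzyme and mismatch, so test yours. Attach a fingers-domain fluorophore that leaves activity and fidelity intact, and titrate dTTP from low micromolar levels using excess dideoxy-terminated DNA. Check binding on the extendable primer by stopped-flow, then fit everything globally with your gel data. Report the net Kd separately, and label the gel midpoint Km.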